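This method tests whether an exon junction complex (EJC) has been deposited on labelled RNA, using tagged-protein pulldowns from in vitro splicing reactions. In human extracts, mild buffer can overstate deposition, because eIF4A3 recovers stalled splicing RNA even when it lacks an EJC site. Adding 1% Empigen BB removes that signal, while both eIF4A3 and Y14 still recover spliced mRNA and stalled RNA that has the site. UV crosslinking makes little difference.

The resistant signal comes from a complex deposited 20–24 nucleotides upstream of the junction, which can form before exon ligation. Stable binding requires ATP-bound eIF4A3 locked onto RNA by MAGOH–Y14. This lock probably also explains why Y14, which reaches RNA through eIF4A3, stays attached in Empigen. The detergent-sensitive signal probably reflects eIF4A3 held through spliceosomal proteins, although weak direct RNA binding is also possible.

Have tagged eIF4A3 or Y14 present during splicing, since neither recovers spliced mRNA when added afterwards on ice. One workable setup is to splice for two hours in nuclear extract supplemented with extract from human cells expressing the FLAG-tagged bait.

Immunoprecipitate without crosslinking, with 1% Empigen during binding and every wash. One suitable mild buffer to add it to is 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate.

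Include tag-only extract and a control RNA lacking the site. One design uses a 3′ splice-site mutant that stalls before exon ligation, made with either a full or a 15-nucleotide first exon. Expect the short version to come down only with eIF4A3, and only without Empigen.

Empigen may also strip some deposited complexes, so when yield matters, split a reaction between the two buffers and run each whole pulldown beside 12% of its own input. Calculate recovery as (pulldown − tag-only background) ÷ input signal × 0.12. Compare recoveries rather than raw bands, since stalling mutations can also reduce first-step splicing.

This behaviour holds for wild-type eIF4A3 and Y14 on one model pre-mRNA and its variants in human extracts. Use Empigen with other pre-mRNAs too, keeping the short-exon control. For mutants, other baits such as BTZ or UPF3b, or complexes formed in cells, run both buffers before treating a missing band as failed deposition.

Mild buffer is enough when the matching short-exon control already gives no signal, as with fully spliced mRNA. Otherwise, default to 1% Empigen without crosslinking.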